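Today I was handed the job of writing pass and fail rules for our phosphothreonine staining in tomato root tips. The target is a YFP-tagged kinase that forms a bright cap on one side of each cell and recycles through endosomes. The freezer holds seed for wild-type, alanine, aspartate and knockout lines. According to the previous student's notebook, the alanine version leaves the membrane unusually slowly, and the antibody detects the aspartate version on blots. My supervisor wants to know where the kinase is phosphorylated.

The slow exit of the alanine version is what catches my eye. If phosphorylation goes with leaving, the bright cap could be mostly unphosphorylated, and requiring it to stain would make me throw away good slides. The aspartate version could stain there anyway, since phosphatases cannot undo it.

I will repeat the blot with wild-type, phosphatase-treated, alanine and aspartate proteins side by side. If recognition is specific, mimic caps can show me that the antibody penetrates and detects.

Next I need to catch the departing kinase. I will check that brefeldin A traps it, starting at 10 µM for 30 minutes, then compare treated and untreated roots. Alanine and knockout roots get the drug too, and the knockout must lack relatives sharing the epitope. I will measure intensity and YFP overlap separately in caps and interiors, taking cutoffs from independent runs.

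A pass means that the mimic tracks YFP and only treated wild type gains internal staining. The precedent is slim, so I must see this myself. Even then, I cannot claim that phosphorylation causes release.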